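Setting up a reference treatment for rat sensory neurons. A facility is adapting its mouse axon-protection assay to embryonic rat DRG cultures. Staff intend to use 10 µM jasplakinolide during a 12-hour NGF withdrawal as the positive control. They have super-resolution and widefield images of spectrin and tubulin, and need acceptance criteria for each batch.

Set one criterion for order (the autocorrelation peak near 190 nm minus the trough near 95 nm) and another for occupancy (spectrin-positive length divided by tubulin length). Order alone could pass a damaged reference. In mouse cultures, this dose preserves periodicity across most regions but removes spectrin from some, while withdrawal disturbs order and spares coverage. Select distal axons using only tubulin, as proximal ones appear weakly periodic even without injury. These expectations rest on limited mouse evidence, so first compare positions in healthy rat axons and test the drug with NGF present.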